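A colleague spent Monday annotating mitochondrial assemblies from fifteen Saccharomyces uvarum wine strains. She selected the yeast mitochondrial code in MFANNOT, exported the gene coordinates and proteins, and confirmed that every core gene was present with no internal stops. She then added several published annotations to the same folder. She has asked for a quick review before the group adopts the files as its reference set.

The annotation should be rerun, because the gene starts cannot yet be trusted. Her choice, table 3, describes how S. uvarum translates its mitochondrial genes, but it also leads MFANNOT to accept AUA as a start codon. There is no established AUA initiation in these genes. Wherever the AT-rich flank supplies an in-frame AUA with no intervening stop, the program may begin there and overshoot the real 5′ end.

Neither of her checks can detect this. An extended gene is still present, and its reading frame is still open.

First, she should process all fifteen assemblies with `-g 4` and adopt those coordinates. This is the main repair. Tables 3 and 4 agree on termination and on tryptophan at UGA, so the genes will not fragment.

Second, she should extract each gene's exons, join them in coding order and translate them with table 3. The proteins from the new MFANNOT run must be discarded, as they will show leucine where CUN specifies threonine and isoleucine where AUA specifies methionine. The exported records should also be edited to state table 3.

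Third, she should verify an AUG at the beginning of each core gene and compare lengths and aligned N-termini with curated homologs. Extra residues running from an AUA to the conserved methionine are the sign to look for. Her Monday files remain useful here, since comparing old and new starts will show which genes were affected and by how much. Only direct evidence would justify retaining an alternative start.

Fourth, she should examine intron boundaries, truncations and readthroughs, which can be wrong under either setting.

Finally, the published annotations need the same curation before they join the set. Otherwise, differences in how starts were chosen could be mistaken for differences between strains.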